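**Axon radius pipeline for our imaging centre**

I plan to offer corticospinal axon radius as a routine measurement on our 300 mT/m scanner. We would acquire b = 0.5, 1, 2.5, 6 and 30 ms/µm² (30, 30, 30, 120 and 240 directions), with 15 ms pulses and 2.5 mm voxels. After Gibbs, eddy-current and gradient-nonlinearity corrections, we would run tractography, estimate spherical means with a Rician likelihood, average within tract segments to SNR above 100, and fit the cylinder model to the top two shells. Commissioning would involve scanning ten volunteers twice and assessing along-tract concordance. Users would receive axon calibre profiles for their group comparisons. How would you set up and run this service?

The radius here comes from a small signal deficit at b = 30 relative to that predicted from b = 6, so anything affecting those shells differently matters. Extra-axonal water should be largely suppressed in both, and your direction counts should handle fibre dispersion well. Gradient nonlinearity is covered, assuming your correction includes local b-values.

What would tell you if the remaining signal were not all axonal? Two spherical means fitted with two unknowns leave no residual, and any glial contribution would return at the second visit. Your volunteers could give excellent concordance under a wrong model.

The angular information offers a test. The cylinder model also predicts how the second-order harmonics, or spherical variance, decay between these shells, so they yield another radius without extra scanning. One axonal compartment must give the same answer both ways, whereas other structures are likely to affect the two unequally. Neither is automatically pure, since somas cancel from the variance but imperfectly isotropic glial processes can remain.

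I would run your pipeline with this comparison added to commissioning. Estimate parallel diffusivity from b ≤ 6, then test paired radius differences in segments with coherent fibres, using scan–rescan agreement as the benchmark. If noise and plausible diffusivities cannot explain an offset, release both profiles as effective MR radii and tell users that group differences need not reflect axon calibre.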